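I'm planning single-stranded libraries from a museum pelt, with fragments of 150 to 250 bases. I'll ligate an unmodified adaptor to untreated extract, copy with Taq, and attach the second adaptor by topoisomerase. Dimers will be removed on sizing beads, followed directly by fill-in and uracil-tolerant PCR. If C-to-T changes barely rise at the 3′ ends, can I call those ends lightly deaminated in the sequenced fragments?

You would be interpreting a weak signal after a cleanup, so it is fair to ask whether the cleanup could have taken it away. That requires a step able to attack whatever carries the signal, which here is uracil.

It happens when dimers are destroyed with uracil-DNA glycosylase and APE 1. Even a previously copied sample can then lose its 3′ C-to-T rise, with normal 5′ damage, yield and mapping. This is why people with very short inserts replace the adaptor's uracil with an abasic dSpacer and skip digestion.

Your dimers come out by size. Beads excise no bases, and your polymerases read through uracil, so the retained molecules keep their record of damage. Proceed as planned, and report a small rise as light deamination of those fragments.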